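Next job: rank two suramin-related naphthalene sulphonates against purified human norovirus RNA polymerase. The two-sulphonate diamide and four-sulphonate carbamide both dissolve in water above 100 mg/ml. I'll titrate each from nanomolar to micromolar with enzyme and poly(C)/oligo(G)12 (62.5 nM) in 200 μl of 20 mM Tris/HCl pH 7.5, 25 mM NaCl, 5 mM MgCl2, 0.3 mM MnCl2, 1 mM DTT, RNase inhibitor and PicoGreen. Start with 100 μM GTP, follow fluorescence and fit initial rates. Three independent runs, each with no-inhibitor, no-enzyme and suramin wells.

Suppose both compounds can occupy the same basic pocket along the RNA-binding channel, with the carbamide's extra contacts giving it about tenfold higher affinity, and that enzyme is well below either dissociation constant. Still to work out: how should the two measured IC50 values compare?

PicoGreen brightens as the polymerase turns poly(C) into double-stranded RNA, so the initial slope measures activity. With enzyme well below either dissociation constant, binding barely depletes the inhibitor, and IC50 is proportional to that constant. Competition with RNA may raise both IC50 values, but by the same factor, since the pocket and substrate concentrations are shared.

Could lost activity reflect unfolded or aggregated polymerase instead? That would have to happen at doses as low as those that fill the pocket. These highly charged compounds dissolve to roughly 0.1 M, some thousandfold or more above the working range, and lack detergent-like tails, so they are poor candidates for forming colloids or denaturing protein at micromolar levels. Pocket occupancy should govern both curves.

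The carbamide's IC50 should therefore be about tenfold lower than the diamide's. I expect roughly parallel curves about one log unit apart, a gap that three independent runs should readily resolve, with the four-sulphonate carbamide ranking as the more potent inhibitor.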